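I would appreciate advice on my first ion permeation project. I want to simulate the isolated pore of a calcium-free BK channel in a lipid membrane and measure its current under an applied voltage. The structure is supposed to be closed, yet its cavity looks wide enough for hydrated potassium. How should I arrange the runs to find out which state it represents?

Above all, let the backbone move during the measurement. It is tempting to hold the experimental shape, but in the Aplysia pore with CHARMM36m, doing so gives the calcium-free structure an open-like current. Once freed, that pore becomes slightly more compact, partly dewets and retains around ten percent of the current. The freed open pore carries on conducting.

Prepare a known open structure beside yours and handle them alike. Limit backbone restraints to the opening 50 ns, then allow 200 ns of free relaxation before applying voltage. Tolerate an RMSD of around 0.2 nm. Use weakly repulsive dummy atoms, acting only on lipid tail carbons, to keep both cavities free of lipids from start to finish.

For production, try ten unrestrained replicas of 0.5 µs or longer at 300 mV in 1 M potassium, recording crossings and cavity water.

Another species or force field may behave differently, so in that case first compare a few 200 ns runs with and without restraints. Make your state assignment with the unrestrained currents of both structures in hand.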